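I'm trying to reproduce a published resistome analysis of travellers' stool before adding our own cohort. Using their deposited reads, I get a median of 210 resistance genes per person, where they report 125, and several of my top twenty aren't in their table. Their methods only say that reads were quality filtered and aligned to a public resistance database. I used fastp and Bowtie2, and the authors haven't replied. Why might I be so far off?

Most likely you and the authors are defining a gene differently. Changes in the top twenty point to the database or allele handling, while the higher total could also reflect thresholds. I'd check these in order:

1. Redundant alleles may be inflating your count. Bowtie2 picks randomly among equally good hits, spreading one TEM gene across dozens of names. Collapse both tables to families, or cluster references at 90% identity.
2. Your databases may differ. CARD includes intrinsic efflux pumps and regulators that ResFinder largely omits, so extras like acrB, tolC and CRP are a giveaway. Use their gene names to identify the database, and try a release from before submission.
3. They may have filtered detections. Try requiring 50% and 80% gene coverage, using samtools coverage. Avoid MAPQ filtering, which discards reads shared between alleles.
4. They may have subsampled, so compare your read counts with theirs.

Start with your unmatched top genes. Siblings of their entries suggest the first cause, and entirely missing families suggest the second. Align any siblings and merge shortened duplicates with their full-length allele (in CARD v3.1.4, OXA-33 and OXA-140 are partial copies of OXA-4). Test settings on ten samples, then verify on the rest, comparing per-gene abundances as well as the median.

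If the gap persists, document it and run both cohorts through your own pipeline, which you need for a fair comparison anyway.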